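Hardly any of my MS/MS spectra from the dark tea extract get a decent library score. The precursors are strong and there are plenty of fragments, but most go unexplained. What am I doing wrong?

Probably very little. My best bet is that you are fragmenting several compounds at once. Dark tea contains a dense background of oxidised and microbially transformed polyphenols, so even a strong precursor shares its isolation window with many neighbours. Their fragments drag the score down.

To check, take a compound you expect, such as caffeine in positive mode or epicatechin in negative, and run the standard alone and spiked into extract at roughly its native level. If it scores well only alone, you have co-isolation. If both score poorly, suspect your settings. If both score well, library coverage is the likelier limit. In your existing data, good reverse scores with poor forward scores also suggest mixed spectra.

For co-isolation, narrow the window to 0.7 to 1 m/z, use a 30 to 40 minute LC gradient, and trigger near the peak apex. Favour spectra where the precursor supplies at least 80% of the signal in the window. If that isn't enough, fractionate by solid-phase extraction, or acquire DIA data and deconvolute in MS-DIAL, which groups fragments by elution profile.

Library coverage is the next suspect, because many fermentation products have no reference spectra. Use GNPS molecular networking to connect them to known compounds, and SIRIUS with CANOPUS for formulas and classes. Both need clean spectra. Losses of 152.011 for galloyl and 162.053 for hexose are useful handles, and a class assignment is often the honest endpoint.

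For settings, match the library's polarity, adduct and fragmentation type, and try 10, 20 and 40 eV, or stepped normalised energies of 20, 40 and 60. With high-resolution data, start at 10 ppm for precursors and 0.01 Da for fragments, and drop peaks below 1%.

Before chasing any strong unknown, look for a heavier ion with the same elution profile. Glycosides and gallates readily break in the source, so your precursor may itself be a fragment.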